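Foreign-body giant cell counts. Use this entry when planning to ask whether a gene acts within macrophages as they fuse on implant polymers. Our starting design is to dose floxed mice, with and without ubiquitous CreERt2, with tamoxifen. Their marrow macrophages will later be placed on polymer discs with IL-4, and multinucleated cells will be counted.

1. Keep some mice of each genotype undosed. In osteoclast cultures, knockout marrow can overstate a gene's role in the differentiating cells, which justifies checking giant cells too.
2. Expose their cultured macrophages to 4-hydroxytamoxifen or vehicle, so that deletion happens outside the animal. Confirm loss before adding IL-4.
3. Score both deletion routes against equally treated Cre-negative cells to account for drug effects.
4. Claim support for an intrinsic role when both routes give the phenotype. If your only positive evidence comes from dosed mice, record a change in giant-cell-forming capacity.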